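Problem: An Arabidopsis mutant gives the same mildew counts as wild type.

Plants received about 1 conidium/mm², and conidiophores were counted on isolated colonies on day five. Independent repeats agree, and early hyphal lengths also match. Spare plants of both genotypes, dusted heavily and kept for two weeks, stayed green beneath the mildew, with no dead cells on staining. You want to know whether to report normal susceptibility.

Diagnosis: Sparse, early counts can miss resistance in mutants that develop necrosis days after infection, because a low dose can delay tissue death beyond harvest. Such mutants need about 100 conidia/mm² and a day-seven count of conidiophores per mm², alongside the sparse assay. Your mutant, however, stayed green and alive for two weeks under heavy infection. It has no late necrosis for the assay to overlook.

Action: Keep the usual analysis. Average conidiophores per colony within each plant, compare genotypes using plants as replicates, and report no detectable difference, with a confidence interval.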